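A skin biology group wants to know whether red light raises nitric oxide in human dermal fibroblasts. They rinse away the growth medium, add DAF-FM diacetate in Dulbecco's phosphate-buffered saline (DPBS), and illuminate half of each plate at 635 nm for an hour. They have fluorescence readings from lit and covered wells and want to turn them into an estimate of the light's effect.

Each reading is background plus dye product accumulated over time. Write the background-corrected sham signal as B and the exposed signal as B + L. Both arise in cells whose external fuel left with the medium, so both may depend on the substrate s in the replacement buffer:

Percent change = 100 × (exposed − sham)/sham = 100 × L(s)/B(s).

Dividing by sham cannot cancel s, because L itself can vanish or change sign. Rough expectations are a 15% rise with pyruvate, nothing without substrate, and a 20% fall with succinate. Plain DPBS could therefore hide a response.

To find L(s), expose cells at 37°C with 5 µM DAF-FM diacetate in DPBS plus 8 mM sodium pyruvate. Alongside, run no substrate and any other intended fuel, giving each foil-covered shams on the same plate. Apply the formula per buffer and time, and report raw fluorescence, since a small B inflates percentages. Check specificity with a nitric oxide scavenger and illuminated cell-free dye.

Those expectations rest on one retinal line, wavelength and probe, so let the fibroblast pilot decide.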